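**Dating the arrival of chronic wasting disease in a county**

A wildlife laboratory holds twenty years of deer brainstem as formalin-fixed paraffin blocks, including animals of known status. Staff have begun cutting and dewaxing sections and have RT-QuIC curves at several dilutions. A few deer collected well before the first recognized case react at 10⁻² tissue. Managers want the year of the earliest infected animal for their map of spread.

The usual approach takes the oldest reactive block, which lets one false positive shift the date by years. Concentrated dewaxed brain generally amplifies, but at 10⁻² or 10⁻³ uninfected tissue also reacts in some laboratories.

**Rule out the microtome.** Recut the early deer and any reactive controls, removing the exposed face with a new blade and collecting sections with a second. Cut all remaining blocks this way. Simply repeating the assay may clear random signals while reproducing carry-over.

**Settle on one dilution.** Run strong and weak positives and dozens of identically prepared negative deer from 10⁻² to 10⁻⁸. Keep the dilution giving the clearest separation and check it on other known animals. Begin with 10⁻⁴ tissue, a 1:1,000 dilution of 10% homogenate. That value rests on limited human evidence, and early infections may need heavier loading.

**Rescore the archive.** Require two or more of four wells to rise, with mean peak fluorescence more than five standard deviations above the negatives' mean. Seek immunohistochemical confirmation for deer reacting only at higher concentrations. Map the earliest supported positive as the first detection, since arrival may have been earlier.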